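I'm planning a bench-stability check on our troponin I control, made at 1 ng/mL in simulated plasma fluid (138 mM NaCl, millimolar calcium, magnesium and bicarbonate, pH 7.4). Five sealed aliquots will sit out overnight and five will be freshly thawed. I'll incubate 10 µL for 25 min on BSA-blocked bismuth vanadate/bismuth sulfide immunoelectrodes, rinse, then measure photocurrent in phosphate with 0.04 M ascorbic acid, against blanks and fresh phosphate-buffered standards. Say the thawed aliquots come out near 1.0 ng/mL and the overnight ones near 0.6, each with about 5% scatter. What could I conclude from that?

Your controls and standards are in different media, so the first question is whether the salts bias the reading. Antibodies normally bind well at this ionic strength, and the rinse removes the soluble salts before measurement. Both sets of aliquots also share the matrix, and the thawed ones read at their nominal value. A salt effect would have to remove 40% from one set while sparing the other, which is implausible. Carbon dioxide loss could raise the pH overnight, but sealing limits that unless the headspace is large.

The amounts matter more for interpreting the loss. At 1 ng/mL, troponin I is about 40 pM, and a 100 µL aliquot would contain only 0.1 ng. Roughly a square centimetre of plastic can bind tens of nanograms or more, and you list no carrier protein to compete for it. Protein diffuses a few millimetres overnight, against roughly half a millimetre in 25 minutes, so the walls have both the capacity and the time to take 40%. Aggregation, oxidation or cleavage affecting the epitope would look the same. Depletion of the 10 µL drop by the electrode is shared with the standards and would not create the gap.

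You could conclude that the control loses about 40% of its measurable troponin overnight in those tubes, far beyond your scatter, and should be used freshly thawed. That would not establish chemical degradation, since adsorption is a strong candidate. If you need a longer bench life, repeat with carrier BSA and low-binding tubes, including some shorter time points.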